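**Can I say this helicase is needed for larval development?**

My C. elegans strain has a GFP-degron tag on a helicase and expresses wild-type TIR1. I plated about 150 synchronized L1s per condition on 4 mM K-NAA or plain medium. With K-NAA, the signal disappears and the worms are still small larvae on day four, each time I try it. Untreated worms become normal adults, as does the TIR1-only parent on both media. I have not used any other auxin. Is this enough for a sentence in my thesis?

**Best answer**

A hasty verdict of "inconclusive, only one auxin tested" would throw out a sound result. You can write your sentence.

A second auxin becomes necessary when worms develop normally or show only a weak defect. IAA and K-NAA can give different phenotypes for one protein, and disappearance of GFP does not reveal which will be more severe. In that situation you would try each at 4 mM, with matched controls, before accepting a negative.

Your worms reproducibly arrest, so there is no negative to question. Even normal growth on IAA would not cancel what you have seen. Your controls also cover the obvious alternatives. The healthy parent shows that K-NAA itself is tolerated, and the untreated strain shows that the tag alone does not stop growth. Plain medium is the right comparison for a water-soluble compound, and waiting until day four distinguishes arrest from an ordinary delay.

State that the helicase is required for larval development. Give the percentage arrested and their stage, specifying 4 mM K-NAA, since the exact stage can depend on the auxin.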